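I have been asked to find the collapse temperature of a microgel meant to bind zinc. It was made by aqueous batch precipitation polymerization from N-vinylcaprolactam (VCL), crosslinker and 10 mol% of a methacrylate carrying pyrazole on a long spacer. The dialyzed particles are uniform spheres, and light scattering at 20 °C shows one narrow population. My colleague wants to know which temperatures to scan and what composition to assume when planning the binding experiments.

Is the feed a reasonable guide here? It can mislead when a fast-reacting comonomer holds hydrophobic groups close to the backbone. Short-spacer pyrazole methacrylamides can keep VCL out of the particles in a batch reaction, leaving tidy spheres that never shrink.

This monomer, though, is a long-spacer methacrylate. That type is incorporated in line with its feed between 5 and 15 mol%, and our loading sits inside that range. I have no reason to change the synthesis or delay the comonomer, so I will plan around a nominal 10 mol% and characterize the sample as usual.

I will dilute it in water, let it equilibrate, and measure hydrodynamic size from 20 to 50 °C. Plain poly(VCL) collapses near 32 °C, but a comonomer can shift that, so I will use small steps throughout. I will watch the polydispersity for aggregation, as in any ramp, and then cool the sample to check that it swells again. The steepest part of the size curve gives the temperature to report.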